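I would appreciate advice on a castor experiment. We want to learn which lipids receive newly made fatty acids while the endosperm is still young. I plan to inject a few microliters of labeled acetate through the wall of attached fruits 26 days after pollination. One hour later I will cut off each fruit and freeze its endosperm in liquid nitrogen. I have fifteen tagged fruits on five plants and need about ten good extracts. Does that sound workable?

The usual approach is to inject at whatever stage you want to study. Its flaw appears when young castor seeds must then keep growing for weeks: after Agrobacterium injection at 20–30 days, hardly any last another twenty. That is why long gene expression experiments begin around day 40 and allow for losing over half the fruits.

Your seeds will be frozen after one hour, whereas abortion unfolds over days. Keep day 26, because older endosperm would answer a different question. Fifteen fruits leave a sensible margin for missed injections and spoiled extracts.

Dissect one fruit first to confirm the stage and judge the needle depth. Inject another and freeze it immediately as a time-zero blank. Give the rest equal doses, staggering them so that each gets exactly an hour, and note any leakage. Quench the frozen tissue in hot isopropanol, extract the lipids, and separate the classes by thin-layer chromatography. Subtract the blank, express each class as a share of total lipid label, and average within plants before summarizing across the five.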